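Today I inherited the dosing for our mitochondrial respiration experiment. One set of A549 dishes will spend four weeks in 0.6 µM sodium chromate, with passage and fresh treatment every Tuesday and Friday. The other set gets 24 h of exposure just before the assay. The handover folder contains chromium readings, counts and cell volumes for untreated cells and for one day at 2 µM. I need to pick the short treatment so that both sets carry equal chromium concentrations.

The natural first move is to project forward from day one. Cr(III) stays inside, the cells divide daily, and so the level should approach double its first-day value. That would have me dosing at 1.2 µM. However, the calculation assumes constant uptake per cell, and passaged A549 cultures can settle at only about a third of the first-day level despite redosing. I could load the acute cells some six times too heavily. Poor growth would not justify the projection either, because the lower burden can occur alongside it.

So I first need a chronic measurement. I will run 0.6 µM for two weeks and assay weekly to confirm a plateau, holding medium volume, harvest density and time after dosing fixed. For each pellet, I will calculate chromium amount / (number of cells × mean cell volume), then take off the untreated background.

For setting up the instrument, 60–100 times the medium concentration suggests about 35–60 µM in chronic cells. The one-day factor of about 260 suggests roughly 160 µM at the same dose. I will centre standards on the digest equivalent of 55 µM and span about 10–400 µM.

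Next I will multiply the folder's 2 µM test dose by my chronic burden and divide by the corrected burden at 2 µM. I anticipate about 0.2 µM. That is a long way below the test dose, so I will try 0.05, 0.1, 0.2, 0.35 and 0.6 µM at the chronic harvest density and interpolate. Matching density might move the answer upward.

On assay day, sister dishes will tell me whether the match held. I also want samples on a Wednesday and just before Friday's feed, because harvest readings could miss a peak. Spent medium will show whether chromium is being depleted.

Support for these ratios is thin and the cause is unknown, so I will use them only to position the pilot.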